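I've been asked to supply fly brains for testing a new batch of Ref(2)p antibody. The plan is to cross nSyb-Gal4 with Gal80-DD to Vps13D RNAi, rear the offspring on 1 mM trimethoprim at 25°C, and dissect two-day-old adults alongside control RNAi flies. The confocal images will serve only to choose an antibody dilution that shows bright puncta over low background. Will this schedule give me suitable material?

This genotype on this food makes me think about timing. At 25°C, trimethoprim-stabilized Gal80-DD leaves nSyb-Gal4 substantially active, so Vps13D knockdown is already damaging neurons in the larva. That spoils any claim that a defect began in adulthood. For such a claim I would rear on the drug at 18°C until eclosion, then examine cells before induction and climbing on day 1.

These images, though, are only for picking a dilution. I need brains with plenty of Ref(2)p, and protein that built up in a pupa will test the antibody as well as protein that built up yesterday. Cooling would roughly double my wait in order to reduce damage that does this job no harm.

The warm schedule also gets the flies past pupal lethality, with nearly all of them eclosing. They live only about a week, but day 2 falls comfortably within that.

I'll set up both crosses on 1 mM trimethoprim at 25°C, dissect on day 2, and choose the dilution that best separates puncta from background.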